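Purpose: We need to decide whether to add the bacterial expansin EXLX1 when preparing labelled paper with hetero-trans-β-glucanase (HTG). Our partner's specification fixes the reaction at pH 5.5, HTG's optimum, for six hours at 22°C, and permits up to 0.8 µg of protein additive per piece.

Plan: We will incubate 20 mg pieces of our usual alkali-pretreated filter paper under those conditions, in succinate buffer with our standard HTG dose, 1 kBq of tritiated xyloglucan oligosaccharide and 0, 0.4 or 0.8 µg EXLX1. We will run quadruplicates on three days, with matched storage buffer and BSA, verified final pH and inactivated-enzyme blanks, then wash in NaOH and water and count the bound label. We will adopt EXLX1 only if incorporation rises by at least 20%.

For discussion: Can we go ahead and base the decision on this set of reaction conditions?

Our partner has fixed the pH, time, temperature and maximum additive dose, so the question is whether EXLX1 helps within those limits. It might do better at another pH or a higher loading, and 0.8 µg on 20 mg of paper is certainly sparse, but a benefit under conditions we cannot use would not change our decision.

The more relevant worry is whether the counts could rise without more label being attached to the paper. HTG joins cut cellulose chains to the tritiated oligosaccharide, while unreacted oligosaccharide can remain adsorbed or trapped among the fibres. EXLX1 might increase that trapping, but the NaOH and water washes should remove it, and our inactivated-enzyme blanks report the residual background. Some label could also end up on short cellulose fragments that wash away. We would miss those products, but they would not be labelled paper, so leaving them out is appropriate.

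HTG can also use xyloglucan as a donor, which could divert label into soluble products in a plant wall preparation. Our alkali-pretreated filter paper should offer very little of it. For the same reason, there should be little pectin or other acidic polymer to draw the positively charged EXLX1 away from cellulose.

An added protein could appear to help simply by keeping HTG from sticking to the tube or losing activity over six hours. The matched BSA addresses that, while matched storage buffer and the verified final pH deal with anything the stock does to the reaction mixture. If incorporation levels off before six hours, we could miss an early acceleration, but our partner's process would gain no extra label from it either.

Quadruplicates on three days should show whether a 20% gain stands clear of our ordinary variation, and the two doses cover the middle and top of the permitted range. We can be confident that this is the right comparison, so we should go ahead as planned and adopt EXLX1 only if it meets our threshold.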